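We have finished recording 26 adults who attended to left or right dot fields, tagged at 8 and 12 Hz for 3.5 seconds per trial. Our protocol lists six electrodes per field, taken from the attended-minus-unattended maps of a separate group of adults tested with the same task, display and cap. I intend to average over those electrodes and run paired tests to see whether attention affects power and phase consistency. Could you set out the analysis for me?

Your planned regional analysis is appropriate. Electrode selection causes trouble when sites are chosen for having the largest flicker response. That response usually peaks opposite the stimulus, while the attention effect can lie on the same side, so a cluster-based permutation test over the scalp is needed when its location is unknown. Your electrodes came from the attention difference itself, in independent people under matching conditions. You can therefore proceed as intended.

1. Keep both electrode lists fixed. Adjusting them after viewing the new maps would forfeit their independence.

2. Cut the initial 0.5 seconds from each trial. Detrend and Fourier transform the last three seconds, which contain 24 cycles of the slower tag and 36 of the faster one.

3. For each person, electrode and condition, collect the complex trial coefficients F at the relevant tag. Evoked power is |mean(F)|², and inter-trial coherence is |mean(F/|F|)|.

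4. Average each measure over that field's six electrodes. For the left field, attend-left trials are attended and attend-right trials are unattended. Reverse the labels for the right field.

5. Run paired t-tests across participants. Two fields and two measures make four tests, so a Bonferroni correction would require p < .0125.

6. To compare the measures, take the square root of power, then calculate (attended − unattended)/(attended + unattended) for amplitude and for coherence. These participants played no part in choosing the sites, so selection does not inflate the index.

7. Examine the bins on either side of each tag. Both frequencies fall in the alpha band, and spontaneous alpha is stronger on the attended side of the head. An effect driven by the dots should be narrowly concentrated at their flicker rate.

Show the two condition maps and their difference alongside the statistics, and describe the outcome as an effect at predefined scalp sites, without assigning it a cortical source.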